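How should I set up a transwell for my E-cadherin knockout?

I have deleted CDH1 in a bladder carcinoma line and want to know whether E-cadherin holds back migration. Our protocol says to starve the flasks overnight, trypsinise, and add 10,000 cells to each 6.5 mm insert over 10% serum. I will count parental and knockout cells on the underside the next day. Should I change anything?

Seed about 40,000 cells per insert and do the starvation there, for 12 hours, with serum-free medium lacking insulin and IGF1 on both sides. Then move the undisturbed inserts over serum. Trypsinising breaks the junctions you are testing, and cells need both neighbours and time to rebuild them. Under your protocol, parental cells could cross as freely as knockouts, hiding a real effect. The evidence comes from melanoma and may not carry over, so stain a parental insert at transfer and look for E-cadherin at cell borders before believing a negative result.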